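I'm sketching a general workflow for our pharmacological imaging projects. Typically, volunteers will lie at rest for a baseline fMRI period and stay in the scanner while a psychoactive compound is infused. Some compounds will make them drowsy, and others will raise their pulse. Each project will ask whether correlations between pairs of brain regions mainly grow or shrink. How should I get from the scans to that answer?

Anything that changes physiology or movement makes the clean-up part of the question, so one default pipeline won't do. Early in a ketamine infusion, in healthy men having EEG/fMRI, removing independent component analysis (ICA) noise components turns a majority of increases into a majority of decreases. I'll have to test each compound for itself. Nor can I simply declare ICA correct, since with midazolam it weakens fMRI increases even though EEG power connectivity rises widely.

My template will therefore have three branches, each with 24 motion parameters and a 0.01 Hz high-pass. One uses tissue or physiological regression. Another adds classifier-labelled ICA noise regressors. The last replaces each of those with a phase-randomised copy correlating below 0.1 with it.

Then I'll compare how significant edges split between up and down. If copies and ICA shift the split similarly, I'll suspect nonspecific signal loss. If ICA alone does, the components' content matters.

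Where branches agree, I'll state the direction. Where they don't, and drug noise is large or unknown, I'll try ICA first, report both results and say the direction depends on cleaning.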